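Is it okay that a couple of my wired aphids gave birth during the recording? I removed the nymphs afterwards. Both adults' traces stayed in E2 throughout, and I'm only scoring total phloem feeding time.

Yes, that's fine, so keep both recordings. Adult aphids routinely give birth while feeding, without withdrawing their stylets, and uninterrupted E2 shows that yours carried on ingesting phloem sap. The nymphs weren't wired, so their own probing wouldn't register as the mother's feeding. Score total phloem feeding time as usual and note the births. If it happens again, remove the nymphs afterwards as you did, since reaching in could disturb the adult.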